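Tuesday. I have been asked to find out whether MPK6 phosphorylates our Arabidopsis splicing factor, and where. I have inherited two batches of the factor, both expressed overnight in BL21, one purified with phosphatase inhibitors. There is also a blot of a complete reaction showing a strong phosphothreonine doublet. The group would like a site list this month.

What does that doublet prove? The antibody cannot tell when phosphate was added. The factor has no kinase domain, but E. coli kinases could have modified it overnight. I don't know how common that is, so I must look.

First I'll blot untreated protein and get spectra from both bands, allowing phosphate on serine, threonine and tyrosine. The lower band needn't be unmodified. Inhibitors may have preserved more phosphate in one batch, so I'll pick one and stay with it.

Could I just strip it with lambda phosphatase? Removal can be incomplete, so I'd still need a measured baseline.

Gamma-labelled radioactive ATP would be cleanest, since old phosphate stays invisible. I'll include tubes without substrate, without MPK6 and with inactive MPK6. If I'm limited to antibodies, I'll calculate unsaturated signal per amount of substrate, subtract the no-kinase value, and require a repeatable gain dependent on ATP and active enzyme.

For the list, treated and untreated aliquots get mapped together. Only new or rising sites count, and mutating them should lower fresh labelling.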